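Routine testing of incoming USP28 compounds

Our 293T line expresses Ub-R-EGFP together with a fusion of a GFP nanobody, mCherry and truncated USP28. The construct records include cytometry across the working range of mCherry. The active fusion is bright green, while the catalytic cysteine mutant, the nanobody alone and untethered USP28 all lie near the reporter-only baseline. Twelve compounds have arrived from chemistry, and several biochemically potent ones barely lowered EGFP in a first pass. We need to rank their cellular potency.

Use the existing construct and the standard titration. Recruitment hides inhibition when binding is so tight that even dead enzyme keeps the reporter bright, and an interface mutation is then needed to weaken the tether. Our catalytic mutant lies near baseline at matching expression. Rescue therefore already depends on catalysis, and the nanobody needs no alteration.

1. Seed the stable pool at a uniform density that will remain subconfluent overnight. Differences in growth can change reporter abundance independently of treatment.

2. Prepare replicate dilution series with the same solvent concentration in every well. A full curve distinguishes a weak response from one that the first dose simply missed.

3. Include vehicle, reporter-only cells and a validated USP28 inhibitor on each plate. These establish the full signal, the baseline and that day's responsiveness.

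4. Incubate for 16–24 hours, using the same interval throughout. Accumulated reporter needs time to disappear after the enzyme is inhibited.

5. Record EGFP and mCherry in live single cells with fixed cytometer settings. Flag doses that reduce viability or mCherry, because toxicity and reduced expression can imitate inhibition.

6. Calculate mean EGFP(treated)/mean EGFP(vehicle) and fit a four-parameter logistic curve against log concentration. Its midpoint gives the IC50 for ranking. For a flat curve, record an IC50 above the highest usable dose, since extrapolation would be unreliable.

7. Run responsive compounds against a second validated, tethered deubiquitinase. A similar fall in both lines suggests poor selectivity or an effect on the reporter system.

8. Accept reproducibly flat curves as poor activity in this cellular assay. Biochemical potency can overstate cellular potency by a factor of hundreds, so the two rankings need not agree.

9. State the construct and cell line in the report. The result concerns a truncated enzyme acting on an artificial substrate with K48-linked chains, and effects on natural substrates need separate confirmation.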